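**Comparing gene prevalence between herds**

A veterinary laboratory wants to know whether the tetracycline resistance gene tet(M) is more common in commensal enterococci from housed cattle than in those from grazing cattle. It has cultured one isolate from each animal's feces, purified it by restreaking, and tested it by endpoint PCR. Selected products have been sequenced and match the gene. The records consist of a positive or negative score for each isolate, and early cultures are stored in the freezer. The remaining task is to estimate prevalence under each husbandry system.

Endpoint PCR can give a band from template a thousand to millions of times scarcer than a carrier would supply. Such traces can persist through five single-colony passages, and sequencing the product identifies the template without showing whose it is. A difference between herds could therefore reflect background DNA. Before estimating prevalence, establish which positives have roughly one or more copies per genome.

1. Extract DNA from an early, purified culture of every positive isolate.
2. Using equal DNA inputs, run replicate qPCRs for tet(M) and a chromosomal gene known to be single-copy in these species. Include a verified carrier, a noncarrier and an extraction blank.
3. Inspect the melting curves. For each assay, plot Cq against log10 template amount and calculate E = 10^(−1/slope).
4. Calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference, where each ΔCq is the carrier's Cq minus the isolate's.
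5. Plot log R and look for clusters. An R near 1 supports carriage, although plasmid copy number can shift it. An R around 0.001 or below is a trace signal. For intermediate values, test several colonies for mixture or gene loss.
6. Repeat the qPCR over about five passages. Stable carriers hold their level, while traces fluctuate far below it or disappear.
7. Sequence the genomes of representative and ambiguous isolates. Expect recognizable flanking sequence and depth comparable to or above the chromosome's. Search raw reads as well, since assemblies can miss plasmids. If positives are few, sequencing can replace qPCR.
8. Divide confirmed carriers by all isolates screened in each herd, and compare those proportions. Report trace signals separately.

The boundaries are guides drawn from limited evidence on one gene family, so check them against your sequenced isolates. Low abundance also leaves the source unresolved, because extracellular DNA, rare carrier cells and laboratory contamination can all produce it.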